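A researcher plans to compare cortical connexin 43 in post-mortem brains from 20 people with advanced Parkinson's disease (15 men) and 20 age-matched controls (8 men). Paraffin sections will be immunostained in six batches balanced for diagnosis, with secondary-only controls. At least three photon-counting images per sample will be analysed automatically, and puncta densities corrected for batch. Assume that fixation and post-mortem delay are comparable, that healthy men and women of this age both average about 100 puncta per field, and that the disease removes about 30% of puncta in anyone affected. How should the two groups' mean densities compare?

Immunostaining reveals clusters of connexin 43, mainly at astrocytic gap junctions, as discrete puncta. With consistent imaging and automated detection, the count per field tracks their density in the tissue. Secondary-only controls establish the background, and balancing diagnoses across the six batches allows staining variation to be corrected without removing the disease effect. Fixation and post-mortem delay are comparable, so neither should favour one group. The images are averaged for each donor, giving 20 independent values per group.

The groups do differ in sex composition, with men making up 75% of patients and 40% of controls. That would distort the comparison if men and women had different baseline densities, and it could affect the size of the estimate if the disease affected them differently. Neither applies here. Both sexes start at about 100 puncta per field and lose about 30% with disease, so any mixture of men and women gives the same expected mean.

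The controls should therefore average about 100 puncta per field and the Parkinson's group about 70. Allowing for ordinary sampling variation, this is a patient-to-control ratio of about 0.7, and the 30% reduction reflects the disease.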